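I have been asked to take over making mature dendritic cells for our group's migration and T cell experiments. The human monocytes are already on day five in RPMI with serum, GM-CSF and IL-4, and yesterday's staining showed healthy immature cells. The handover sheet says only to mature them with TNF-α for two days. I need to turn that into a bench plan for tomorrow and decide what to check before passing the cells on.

Pipetting TNF-α into the flasks would be easiest, but the IL-4 already there would work against it, lowering CCR7, chemotaxis and T cell stimulation. Even 1 ng/mL suppresses CCR7, so I cannot rely on changing half the medium. Washing is my priority.

I will collect everything, floaters included, spin off the old medium and wash three times in plenty of plain RPMI. The cells then get 48 hours in fresh RPMI with 10% serum, 1000 U/mL GM-CSF and 20 ng/mL TNF-α. IL-4 and IL-13 both stay in the freezer.

Since this rests on one lab's work and donors vary, I will initially keep matched immature and IL-4-continued controls. CD83 could falsely reassure me, so I also want CCR7 and CD25, plus CD1a and DC-SIGN for identity.

For function, I will use 8 µm inserts, RPMI with 1% human albumin, and five hours toward 500 ng/mL CCL19. Each condition needs its own chemokine-free blank subtracted, because IL-4 can increase background movement.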